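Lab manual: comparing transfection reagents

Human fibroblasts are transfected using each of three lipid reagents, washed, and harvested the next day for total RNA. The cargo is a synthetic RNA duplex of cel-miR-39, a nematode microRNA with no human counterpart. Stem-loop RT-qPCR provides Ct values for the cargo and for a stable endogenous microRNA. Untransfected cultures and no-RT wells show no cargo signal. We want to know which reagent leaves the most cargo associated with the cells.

A stem-loop assay can respond to DNA that encodes its target's precursor, largely through a route that requires reverse transcription. When cells have received an expression plasmid, a blank no-RT well is therefore insufficient, and DNase-treated and mock-treated aliquots must be compared. Here the cargo is synthetic RNA and the human genome does not encode it. No DNA template for the target is present, so the usual analysis applies to the existing data.

1. Confirm that technical replicates agree and lie within the assay's linear range, because Ct differences outside that range do not track quantity.
2. Subtract the endogenous microRNA's Ct from the cargo Ct for each culture. This ΔCt corrects for differences in input.
3. Choose one reagent as the calibrator, because untransfected cells give no Ct to compare against.
4. Calculate 2^−(ΔCt sample − ΔCt calibrator). This gives relative cargo levels when amplification efficiency is near 100%.
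5. Rank the reagents across independent transfections, since delivery varies from day to day. Describe the result as cell-associated cargo, because extraction also recovers material held in endosomes.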